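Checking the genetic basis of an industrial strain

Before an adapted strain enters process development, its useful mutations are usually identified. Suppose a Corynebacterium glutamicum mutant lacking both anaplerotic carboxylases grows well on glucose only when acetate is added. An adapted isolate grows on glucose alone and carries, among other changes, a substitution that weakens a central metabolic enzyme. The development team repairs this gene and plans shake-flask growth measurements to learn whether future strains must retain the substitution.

The seed medium can decide the outcome. Glucose plus acetate seems natural, yet a medium that allows growth can still select. There are many ways to weaken an enzyme, and a repaired cell that acquires one may exploit the glucose and outgrow its neighbors. The test flask then starts with suppressors already in it.

Replace the seed glucose with a substrate entering the same side of the block by another route, such as ribose or gluconate, and retain acetate. These choices are untested here and could reward the same bypass. Compare them for growth of both strains, retention of the adapted phenotype, and minimal escape.

Keep glucose out of recovery plates too, and limit transfers. Raise about eight independent seeds per strain from verified colonies, wash them, and inoculate glucose flasks alongside supplemented viability controls. Track each flask for no less than five days.

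Viable repaired cultures that fail where the adapted isolate succeeds indicate that the substitution is needed. If any grow, sequence the whole gene, followed by the genomes of retested isolates if nothing has changed. Only uniform growth without fresh mutations argues for dispensability.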